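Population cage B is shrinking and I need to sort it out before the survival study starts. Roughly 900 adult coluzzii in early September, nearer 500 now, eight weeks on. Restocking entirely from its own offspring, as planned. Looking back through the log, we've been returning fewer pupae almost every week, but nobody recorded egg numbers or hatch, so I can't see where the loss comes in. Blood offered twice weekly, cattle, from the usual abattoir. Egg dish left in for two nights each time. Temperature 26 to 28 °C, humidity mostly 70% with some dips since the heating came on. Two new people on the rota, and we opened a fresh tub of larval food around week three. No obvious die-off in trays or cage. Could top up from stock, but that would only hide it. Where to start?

I'll start by counting eggs, hatch, pupae and emerged adults for one cycle alongside stock. My best bet is fewer eggs or hatchlings, compounding as the cage shrinks.

- If under about 70% of females engorge, or eggs are few, I'll check blood freshness, feeder temperature (37 °C) and twenty spermathecae.
- If under 70 of 100 eggs hatch, I'll suspect drying, keep papers wet and covered, and steady humidity at 75%.
- If under 80% of larvae become adults, I'll suspect food or rations. Trays of 200 on the new tub and another batch will test the food.

I'll also watch both newcomers work, since discarded late pupae leave no bodies. Once the fault is fixed, I can rebuild from extra B egg batches, with stock as the fallback.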